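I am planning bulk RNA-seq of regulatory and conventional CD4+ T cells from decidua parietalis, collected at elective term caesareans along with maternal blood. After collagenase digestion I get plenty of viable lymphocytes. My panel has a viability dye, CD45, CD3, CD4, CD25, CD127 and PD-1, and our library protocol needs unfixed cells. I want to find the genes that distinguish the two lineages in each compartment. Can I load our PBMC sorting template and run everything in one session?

**Best answer:** Use that template for the blood only. Some decidual Tregs express CD127, so a CD127-low gate discards them and may skew your profile. Add CD26, which is low on Tregs and present on most conventional cells.

Within live decidual CD4+ T cells, collect CD25-high CD26-low events as Tregs, whatever their CD127. Leave a gap, then collect CD25-low/intermediate events as conventional. Keep the PD-1-high ones, since those lacking FOXP3 are probably ordinary effectors. Removing them leaves a resting comparator, which makes shared activation genes look Treg-specific.

To place the boundaries, surface-stain an identically digested spare aliquot, fix it, and stain for FOXP3 and Helios. Divide the double-positive cells in each candidate gate by all cells in that gate for purity, and by all double-positive CD4+ cells for recovery. Weigh both over several donors, and restain both sorted fractions. Allow for roughly a fifth of the Treg fraction being other cells.

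The evidence is limited and labs report mixed results, so confirm that CD26 outperforms CD127 in your digests.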